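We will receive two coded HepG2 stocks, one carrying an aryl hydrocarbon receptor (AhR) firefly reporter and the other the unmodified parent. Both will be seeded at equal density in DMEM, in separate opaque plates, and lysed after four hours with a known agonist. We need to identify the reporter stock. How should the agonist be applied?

Comments: Light leaking between wells is the obvious worry, but separate plates dispose of it. More interesting is that the cells' bath can provide the same stimulus as the treatment, which hides a response whenever it is judged against an untreated control. Fresh DMEM can raise AhR reporter output a few hundredfold over saline, so short induction assays are better run in saline or adult human serum.

This question, however, involves no fold induction. The parent has no luciferase gene, so it stays dark however strongly AhR is activated. Light from the other stock identifies it, whether the medium or the agonist is responsible.

1. Dilute the agonist in ordinary DMEM and apply it to both stocks.
2. Lyse after four hours and add luciferase substrate.
3. Label the stock that glows as the reporter.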